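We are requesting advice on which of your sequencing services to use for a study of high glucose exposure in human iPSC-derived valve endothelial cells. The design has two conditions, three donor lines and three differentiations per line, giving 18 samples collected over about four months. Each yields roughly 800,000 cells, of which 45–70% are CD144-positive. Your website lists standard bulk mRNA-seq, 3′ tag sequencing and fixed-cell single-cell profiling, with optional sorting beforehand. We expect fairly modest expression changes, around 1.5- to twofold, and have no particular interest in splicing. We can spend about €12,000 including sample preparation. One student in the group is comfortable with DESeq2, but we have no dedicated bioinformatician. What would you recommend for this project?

We recommend standard bulk mRNA-seq on sorted cells for all 18 samples. It suits 1.5- to twofold changes, and your student can analyse the counts in DESeq2. Sorting matters because purity ranging from 45% to 70% could swamp the glucose effect, as could a varying share of vascular cells among the CD144-positive ones.

1. Split each differentiation between the two conditions and harvest each pair together. Match osmolarity in the control, for example 5.5 mM glucose plus 19.5 mM mannitol against 25 mM glucose. Check your basal medium, since many are already high in glucose.
2. Sort every sample the same way, aiming for at least 90–95% purity. Use FACS for live CD144+ LEPR+ CLDN5− cells, which enriches endocardium (both valve and chamber) over CLDN5+ vascular cells. Avoid selecting on NPR3, which misses valve endothelium. CD144 magnetic beads are adequate if vascular cells prove scarce. Record the starting CD144-positive and vascular fractions, since glucose may change them.
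3. Trial the sort and extraction on a spare culture of each line, as this gate is not widely validated. Use antibodies against extracellular epitopes and check separation by qPCR. You start with 360,000–560,000 CD144-positive cells, so confirm that the subset gives enough RNA. Aim for at least 200 ng with a RIN of 8 or above.
4. Lyse immediately and store at −80°C. Extract with DNase treatment once collection is complete, keeping pairs together, and submit everything as one library batch.
5. Request stranded poly(A) libraries at 25–30 million reads per sample, and ask for a gene count matrix and QC report in the quote.
6. Use the DESeq2 design ~ pair + condition, where pair identifies the nine differentiations and already accounts for donor. Check that hits agree across lines, since three donors limit generalisation.

At typical prices, libraries and sequencing would cost roughly €4,000–7,000, subject to a formal quote, leaving room for sorting and validation. Spare funds would be better spent on another donor than on extra depth.

Choose 3′ tag sequencing if the quote is tight or you add donors or time points, as it measures gene expression well at lower cost. Fixed-cell profiling is worthwhile only if you need to know which subpopulations respond, and it would stretch both your budget and your analysis capacity.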